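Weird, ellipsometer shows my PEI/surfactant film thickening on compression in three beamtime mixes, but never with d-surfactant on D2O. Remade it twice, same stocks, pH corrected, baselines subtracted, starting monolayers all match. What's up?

The difference is probably real, because isotopic substitution barely changes optical contrast and can't hide thickening from an ellipsometer. In PEI/surfactant films, d-surfactant and D2O together can suppress extended structures even when neither does alone. The mechanism is uncertain, but shifts in PEI protonation, solvation or chain packing could tip the film into losing material to the subphase. Matching starting monolayers wouldn't reveal that.

The other candidate is a stock used only in that mix, such as d-surfactant dissolved in D2O, since remaking the sample would repeat any error. If you have one, replace it. Check the pH correction too: pD is the meter reading plus about 0.4, but PEI's pKa values also rise, so matching pD to pH doesn't match its charge.

First compare the pressure versus area curves you already have. A plateau without thickening suggests material loss, whereas never reaching the others' onset pressure suggests you need more compression. Then try that mix at 0.5 pH units either side and at a slightly higher surfactant ratio, keeping ageing time and barrier speed fixed. If a small change restores thickening, move all four mixes further into that regime, though the difference can persist over a wide pH range. Brewster angle microscopy would show whether the laser is simply missing thick islands.

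If it stays different, co-refine all four contrasts with shared monolayer and bound polymer parameters, but give this one its own amounts of underlying surfactant and attached PEI, allowing zero. Simulate it before beamtime, starting with the monolayer alone. Its deuterated bilayers would nearly match D2O, so neutrons would detect them mainly through their PEI.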